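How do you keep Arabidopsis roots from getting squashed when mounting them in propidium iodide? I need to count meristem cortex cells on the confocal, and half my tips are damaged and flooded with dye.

Put a spacer under the coverslip so that it can't press on the roots. Two strips of double-sided tape, roughly 100 µm thick, usually work for five day old seedlings. Add a second layer if the tips still flatten, or use dabs of vacuum grease. PI floods cells with damaged membranes, so gentler mounting should fix both problems.

Put about 50 to 80 µl of 10 µg/ml PI in water between the strips. Lift each seedling from under its cotyledons without pinching, and lay the root straight into the drop, since tips dry very quickly. Lower a No. 1.5 coverslip slowly from one edge, leaving the shoots outside. Don't slide it or blot it, and top up from the side as it dries.

Mount only two or three seedlings at a time and image within 10 to 15 minutes, because prolonged PI exposure also damages cells. If tips still flood, stain for one minute, rinse and mount in water. A chambered coverglass with a thin agar slab over the roots is gentler still.

For counting, focus on the median plane through the quiescent centre and follow the cortex file up to the first clearly elongated cell. If only treated or mutant roots flood, the cell death may be real, and fixing them for ClearSee and Calcofluor White will give you countable walls.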